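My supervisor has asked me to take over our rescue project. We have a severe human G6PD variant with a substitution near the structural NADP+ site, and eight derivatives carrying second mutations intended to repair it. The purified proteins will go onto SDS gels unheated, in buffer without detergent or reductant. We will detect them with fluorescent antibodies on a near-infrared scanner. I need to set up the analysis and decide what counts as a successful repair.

Working G6PD largely falls apart on this kind of gel, ending up around 70% monomer. The species that persists when structural NADP+ binding fails is a slow, dysfunctional dimer. Fluorescent detection changes none of that. A repair should therefore reduce the slow band and restore monomer, and selecting for brighter dimer could select against the very thing I want.

1. I'll include wild type, the unrepaired parent and K403Q as a defective control. Because buffer and ligands affect assembly, everything gets the same incubation: 850 nM protein, 50 mM Tris at pH 7.4, 150 mM NaCl, 23 °C, 30 minutes.
2. I'll run far enough to resolve the 116 kDa region and scan below saturation.
3. I'll draw separate regions for top, middle and bottom dimer, and another for monomer. This matters most, since one large rectangle would pool faulty and normal dimers.
4. I'll subtract background and divide each signal by the sum of the four in that lane.
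5. With at least three independent runs, I'll compare each fraction with wild type by one-way ANOVA followed by Dunnett's test.
6. Derivatives with excess top dimer and too little monomer remain suspect. I'll provisionally treat more top dimer as worse, though there is little evidence for fine grading.
7. Derivatives resembling wild type share first place until specific activity and thermostability separate them. Their lanes alone cannot prove rescue.

Findings elsewhere are mixed, so I'll first establish our own wild-type baseline and see whether the parent shows the slow band at all. Its mobility difference should disappear on fully denaturing SDS-PAGE. I'll also check suspects and apparent rescues by activity and size exclusion, looking for the return of tetramer. Gel fractions aren't solution populations, and attributing the lag to a distorted structure is still an inference.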